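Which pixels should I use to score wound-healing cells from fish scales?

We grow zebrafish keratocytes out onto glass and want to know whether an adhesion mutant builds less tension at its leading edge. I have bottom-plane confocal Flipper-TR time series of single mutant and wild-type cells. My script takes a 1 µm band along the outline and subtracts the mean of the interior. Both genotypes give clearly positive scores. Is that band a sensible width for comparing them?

Best answer: That score would credit protrusion with a signal that cells can show without moving at all. On glass, attached membrane sits around 0.25 ns below free membrane. The upturned, free membrane at the boundary is the likely source of a 1–2 µm rim that is independent of actin. Your band lies inside it, so an adhesion mutant could score differently merely by attaching differently.

Use whole profiles extending 10 µm or more inward, where cell size allows, from sectors advancing faster than 0.2 µm/min. For each genotype, also record cells of comparable shape with actin arrested (8 µM jasplakinolide, 5 µM latrunculin B, 20 µM Y-27632). Subtract the arrested curve from the untreated curve, distance by distance. Then compare the long, roughly linear decline past the rim, which is the signature of protrusive tension. If shapes cannot be matched, drop the first 2 µm before fitting.

These sizes are only a guide for fish cells. Check the offset in each genotype by segmenting the upper plasma membrane about 3 µm higher, and confirm that arrest removes the long slope.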